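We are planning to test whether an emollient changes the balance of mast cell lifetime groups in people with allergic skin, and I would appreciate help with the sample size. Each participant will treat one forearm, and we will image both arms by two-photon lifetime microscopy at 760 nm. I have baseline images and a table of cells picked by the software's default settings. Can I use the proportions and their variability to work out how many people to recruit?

Check what the software missed before using that table. In living dermis, short-lifetime mast cells are around two and a half times as bright as long-lifetime cells, contrary to what unsensitized cultures suggest. Default detection can therefore understate the long group and distort your baseline, variance and apparent treatment effect.

Bring a few participants back and include faint, granular cells about 10 µm across in collagen gaps. Fit two exponentials and inspect the amplitude-weighted lifetimes. Boundaries of below 800 ps and above 1,000 ps are only starting points, since the long group can average just under 1,000 ps in allergic skin. Brightness evidence in allergy is thin, so measure both groups at matched depths.

Keep power safe and constant, and use the long group's binned counts in exposure = pilot time × required photons / pilot photons. Set detection to retain those cells. Rescan for longer with a lower threshold, and revise the settings if their share increases.

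Then collect baseline data with the final settings, and calculate recruitment from the variability of the between-arm differences.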